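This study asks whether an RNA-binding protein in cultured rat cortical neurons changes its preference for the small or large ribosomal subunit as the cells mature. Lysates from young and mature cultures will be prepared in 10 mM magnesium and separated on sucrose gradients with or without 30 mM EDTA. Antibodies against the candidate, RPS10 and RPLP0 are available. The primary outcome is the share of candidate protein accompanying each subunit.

Subunit windows will be defined in every gradient by 18S and 28S rRNA. Antibody-defined windows could be misplaced, because in human lysate this EDTA dose apparently sends essentially all RPS10, and some RPLP0, into light fractions lacking their rRNA. That evidence is limited and may not transfer to rat, so we will blot all fractions, including the loading zone, and accept only markers that track their rRNA. Candidate signal in each window will be divided by its total, after correction for loading. Movement to the top will not be scored as absence of binding.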